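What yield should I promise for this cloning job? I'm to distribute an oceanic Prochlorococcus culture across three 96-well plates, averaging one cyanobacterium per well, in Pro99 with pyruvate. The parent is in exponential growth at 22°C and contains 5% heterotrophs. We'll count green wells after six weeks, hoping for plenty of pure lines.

Poisson statistics put cells in 63% of wells, but turning that into a yield assumes that an individual grows as well alone as in its community. Where neighbours make the surroundings habitable, isolation removes that service too.

Most of my wells will receive no heterotroph, and an antioxidant such as pyruvate only partly replaces one. I expect few clones, with the clean wells especially likely to fail. Pour plates would keep the support but often yield mixed colonies, probably because bacteria swim through the agar.

I'll propose putting the support underneath instead: 100,000 live helpers per mL of 0.3% agarose medium, topped with a 0.2 µm filter. I'll spot 10 µL drops at 125 cyanobacteria per mL and dry them completely to immobilise contaminants. About 29% empty spots, with counts averaging 1.25, would support single-cell origin. Not every strain responds, but if ours does, I can reasonably hope for over half the colonies to test clean.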